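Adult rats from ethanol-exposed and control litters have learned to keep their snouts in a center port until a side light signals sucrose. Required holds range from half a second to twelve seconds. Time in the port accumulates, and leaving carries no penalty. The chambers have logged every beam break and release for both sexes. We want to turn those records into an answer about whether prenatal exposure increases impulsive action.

Split all pre-cue withdrawals into two main outcomes: premature initiations, where the rat quickly returns without visiting a side port, and false alarms, where it enters one before the light.

The reason follows from how a response unfolds. Suppose a rat starts W early responses per trial and completes a fraction p. Then false alarms equal Wp, and initiations equal W(1 − p). Most starts are cancelled, making initiations several times more frequent. If exposure raises W but the extra starts are mostly cancelled, p falls and Wp barely moves. False alarms alone would miss the change.

The remaining steps follow from how the counts are collected.

1. Beams flicker and rats wander, so set duration cutoffs blind to group, checking video to preserve real initiations.
2. More trials offer more opportunities, so divide each rat's counts by its trials, excluding correction trials and allowing multiple events per trial.
3. Short holds barely tax waiting, so plot both rates against scheduled hold and analyze short and long holds separately. Fix the boundary beforehand, perhaps at four seconds.
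4. Observations share rats and mothers, so test exposure, hold length and their interaction, accounting for repeated measures, litter and sex. Check whether a few extreme rats drive the result.
5. Learning, motivation and movement also affect responding, so compare completed trials and mean reaction times.
6. Attention lapses produce occasional slow responses, so calculate skewness per rat and hold category as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], with reaction times x, trial count n and sample standard deviation s. Confirm that high values reflect multiple trials.

Report both rates, since initiations need not always be more sensitive. Hyperactivity could also raise W, so measure activity independently if that matters. This reasoning requires a hold and may fail when withdrawal is punished.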